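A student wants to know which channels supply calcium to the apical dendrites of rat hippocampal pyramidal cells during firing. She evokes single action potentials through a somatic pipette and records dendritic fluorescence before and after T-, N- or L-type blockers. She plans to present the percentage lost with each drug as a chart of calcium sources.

Spike-evoked calcium depends on both the available channels and the voltage waveform that opens them, and a blocker can change both.

**1. Why might her chart mislead?**

The calculation 1 − drug/control assumes an unchanged local spike. In proximal apical dendrites of mouse layer-5 neurons, ML218 plus NNC 55-0396 lowers the spike, probably exaggerating T-type influx. N-type block there reduces BK potassium channel activation, broadening the spike so much that calcium increases.

**2. Which measurements should she add?**

She should image voltage at her calcium site with each blocker, comparing spike height and peak-aligned shape in about 8–10 cells. If calcium increases or broadening begins within 0.5 ms of the peak, she should block BK with 1 μM iberiotoxin, add the calcium blocker, and compute 1 − (both drugs)/(iberiotoxin alone). An increase that becomes a decrease supports coupling, although the value applies to the broadened spike.

**3. Can she borrow corrections from mouse cortex?**

No. Laboratories report mixed results, and even the direction may differ in her cells. Until she checks their spikes, she should report unranked drug-sensitive fractions that may include waveform effects.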